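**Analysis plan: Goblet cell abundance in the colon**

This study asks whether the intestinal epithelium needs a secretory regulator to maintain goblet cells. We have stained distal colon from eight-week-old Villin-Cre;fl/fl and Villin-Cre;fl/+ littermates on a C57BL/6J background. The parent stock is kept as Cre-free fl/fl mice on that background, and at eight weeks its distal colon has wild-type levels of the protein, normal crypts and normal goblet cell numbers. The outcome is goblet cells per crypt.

The standard analysis contrasts Cre;fl/fl with Cre;fl/+, which can mistake a body-wide defect for a local one when the unrecombined allele is already impaired. Here, the parent stock has normal protein and histology at the relevant site, age and background, so we will use the standard contrast.

We will count well-oriented crypts blind to genotype, average within each mouse, and estimate the genotype difference with a 95% confidence interval, accounting for litter and sex. A reduction will be interpreted as a requirement in the recombined epithelium. No additional breeding is needed.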